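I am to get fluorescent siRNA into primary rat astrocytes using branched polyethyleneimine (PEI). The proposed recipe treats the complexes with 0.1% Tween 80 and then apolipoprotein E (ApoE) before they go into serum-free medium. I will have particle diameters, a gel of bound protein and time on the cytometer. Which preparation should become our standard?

The Tween step needs to go. In serum-free glioma cells it reduces uptake to that of naked siRNA, although PEI particles size almost normally and show extra ApoE. My gel would therefore favour a preparation that may deliver nothing. Astrocytes could differ, so I'll add ApoE straight to the complexes and compare their uptake with plain complexes and naked siRNA, quenching surface fluorescence with trypan blue. Then I'll measure silencing against scrambled siRNA, since entry doesn't guarantee it. ApoE becomes standard only if it outperforms the plain complexes.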